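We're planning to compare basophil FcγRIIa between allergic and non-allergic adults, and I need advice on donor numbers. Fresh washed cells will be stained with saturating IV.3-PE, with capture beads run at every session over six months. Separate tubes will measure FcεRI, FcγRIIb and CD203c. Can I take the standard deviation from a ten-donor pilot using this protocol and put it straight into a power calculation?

Instrument drift over six months would be most people's concern, but your beads at each session take care of it.

Before trusting the variance, consider that you are driving an antibody to saturation on cells that carry a close cousin of its target. A reagent with a preference, used in excess, can report the target plus a share of the cousin. The spread between samples then reflects both, and more samples cannot separate them.

Resting basophils have roughly twelve times as much FcγRIIb as FcγRIIa. If IV.3 occupied just a tenth of the IIb, an illustrative figure, your count would about double. You would power the study on the wrong quantity, and could mistake a group difference in IIb for one in IIa.

So change the protocol before the pilot. Keep cells on ice with azide, add a validated Fc block such as Human TruStain FcX, and incubate with unlabeled aglycosylated 2B6 at 10 µg/mL for about 15 minutes. Then add IV.3 without washing. Do this in every IIa tube from every donor, since a one-time correction can't follow individual IIb levels, and omit 2B6 from the tubes measuring IIb. Published experience is mixed, so include unblocked partners in the pilot and check that 2B6 nearly abolishes B-cell staining without dimming monocytes. Calculate donor numbers from the blocked counts.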